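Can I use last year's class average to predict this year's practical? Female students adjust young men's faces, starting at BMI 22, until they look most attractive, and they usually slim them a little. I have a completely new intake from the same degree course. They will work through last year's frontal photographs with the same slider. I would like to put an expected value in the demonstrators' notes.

Yes, use last year's average. Borrowing an optimum becomes risky when the presentation changes. For example, men's faces shown as 3D models in front and half-profile views tend to be set about one and a half BMI units heavier than frontal photographs, which can remove the slimming altogether.

Your students will see the same photographs, so no correction is needed. Swapping one similar group of raters for another generally moves the mean very little. Tell the demonstrators to expect slight slimming again, with ordinary sampling variation around the previous value.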